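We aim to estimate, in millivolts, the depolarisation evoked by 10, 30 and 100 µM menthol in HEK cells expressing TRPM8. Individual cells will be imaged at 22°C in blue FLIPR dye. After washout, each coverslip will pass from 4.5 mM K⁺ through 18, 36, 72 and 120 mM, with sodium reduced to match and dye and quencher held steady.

Where K⁺ dominates membrane potential, the logarithm of this dye's fluorescence rises linearly with the logarithm of external K⁺, and the slope is its apparent charge, |z|. We will therefore use a Nernst calibration, regressing ln(F/F0) on ln(K/4.5) for the four steps above 10 mM. F and F0 are background-subtracted plateau and baseline intensities. A free intercept will accommodate departures near rest. Menthol responses will be calculated as ΔV = (25.4 mV/|z|) × ln(F/F0).

We will not use Goldman-Hodgkin-Katz with published permeabilities. It understates changes by between a third and a half in some HEK cultures, as would be expected if those values exaggerate the contribution of other ions.

Because HEK cultures vary in K⁺ dominance, every transfection will be compared with the voltage-clamp value of about 0.7. Slopes of at least 1 will raise suspicion of underestimation, and slopes well short of 0.6 of overestimation, possibly twofold or greater.

Menthol responses will be reported directly for linear fits near 0.6–0.7, and after electrical verification for all other fits.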